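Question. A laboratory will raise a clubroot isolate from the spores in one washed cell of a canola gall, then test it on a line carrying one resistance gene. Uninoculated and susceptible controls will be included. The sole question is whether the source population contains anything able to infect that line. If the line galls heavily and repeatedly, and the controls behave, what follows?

Model answer. The inoculum comes from one compartment, and such samples can hold far less variety than their numbers suggest. A single cell's spores usually give a nearly pure isolate, probably because one genotype dominates. This would mislead anyone using the isolate to list a population's races or estimate their frequencies.

Here, however, the question is only whether something is present. Narrowing a sample can remove types, but cannot supply one that the source lacked. The ordinary reading therefore stands: the population contains clubroot able to infect this line. Report that, with the disease scores and controls. No additional isolates are needed for this conclusion.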